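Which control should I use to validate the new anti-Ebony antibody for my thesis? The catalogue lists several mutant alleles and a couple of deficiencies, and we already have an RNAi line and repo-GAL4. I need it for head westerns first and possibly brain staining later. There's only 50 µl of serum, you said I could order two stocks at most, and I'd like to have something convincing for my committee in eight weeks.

Use a protein-null ebony mutant alongside wild type. I'd order e[11], which has a deletion of about 500 bp and makes no detectable Ebony protein, and a deficiency covering the gene. A dark fly can still make protein, and the listed lesion in the common e[1] allele is uncertain. Check on FlyBase whether the deletion removes the region used as the antigen.

1. Cross the null to the deficiency on arrival. Choose offspring by the absence of balancer markers, since common third chromosome balancers carry ebony mutations themselves. Stocks may differ, so confirm the e[11] deletion by genomic PCR. Don't judge it by RT-qPCR, because its mRNA can be elevated despite the lack of protein.
2. While waiting, titrate the serum on wild-type heads at 1:500, 1:2,000 and 1:5,000, loading about three to five heads per lane.
3. Blot wild type, homozygous null and null over deficiency, with a loading control. A band near 98 kDa that disappears from both mutants in three independent preparations is convincing, and should be achievable by week six or seven.
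4. For staining, process wild-type and null brains together, starting around 1:500. Look for glial signal, especially in the optic lobes, that vanishes in the mutant.

Cross your RNAi line to repo-GAL4 now as supporting evidence and a fallback if shipping is slow. Include both parental controls, and expect only a reduction, since knockdown is incomplete and Ebony is also made outside glia.

To stretch the serum, freeze it in 5 µl aliquots, probe membrane strips in 2 ml, and reuse the diluted antibody, stored cold with 0.02% azide.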